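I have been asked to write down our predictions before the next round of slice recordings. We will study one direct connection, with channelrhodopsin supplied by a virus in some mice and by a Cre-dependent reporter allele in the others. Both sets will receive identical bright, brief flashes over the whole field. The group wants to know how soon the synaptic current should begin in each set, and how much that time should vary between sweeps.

A delay that recurs on every sweep changes the mean latency and leaves its standard deviation alone. I therefore need two separate predictions.

For latency, I expect the reporter group to be later, presumably because less opsin brings axons to threshold more slowly. Pilot cells will have to tell me how much later.

For jitter, I am tempted to predict an increase too, but slow recruitment can still be reliable. A bright flash should fire many axons at a repeatable time, and the remaining variation should mostly belong to the pathway, which both groups share. I will write down equally low jitter, with overlapping values.

To test this, I will time current onset from flash onset in every sweep and calculate a mean and standard deviation per cell. Each measure gets its own Mann–Whitney test and confidence interval, and latencies stay separated by route.

The support comes from a single pathway, so I cannot exclude a small jitter difference. With dim light, sparse inputs or another opsin, I would check before assuming similarity.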